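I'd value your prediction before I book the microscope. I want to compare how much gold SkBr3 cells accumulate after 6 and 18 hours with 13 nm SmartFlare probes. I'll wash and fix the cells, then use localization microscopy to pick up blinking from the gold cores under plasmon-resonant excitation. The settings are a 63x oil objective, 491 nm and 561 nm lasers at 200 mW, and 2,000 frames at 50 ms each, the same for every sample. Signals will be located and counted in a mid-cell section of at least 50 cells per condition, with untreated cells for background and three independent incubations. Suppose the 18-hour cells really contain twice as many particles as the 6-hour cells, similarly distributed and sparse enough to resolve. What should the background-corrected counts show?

Let's write the count as background plus the number of particles in the section multiplied by the signals detected per particle. We don't need every particle to blink, or to blink only once. We need the average yield per particle to be the same at both times. Similar distributions and resolvable spacing take care of the main worries about clustering, overlap and sampling one section.

Could the lasers wear the signal out? We are illuminating hard for 2,000 frames at 50 ms, or 100 seconds per acquisition. Gold cores don't photobleach as organic dyes do, though, and even if some signal faded, identical exposure would remove the same fraction from both samples. To flatten a twofold difference, the 18-hour particles would have to yield half as many signals each. Nothing here suggests that, provided we use fresh fields and keep focusing exposure similar.

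We should also remember that SmartFlares carry dye-labelled strands, which untreated cells cannot control for. If the dye is Cy5, these wavelengths excite it weakly, so it should contribute little. If it is Cy3, the 561 nm laser will excite it well, and released dye could add events that depend on incubation time. To distort the ratio, those events would need to be both a substantial share of the count and out of proportion to uptake. We should check the label and, for Cy3, confirm that the ratio holds at 491 nm and in the late frames, when most dye has bleached.

So we should expect the background-corrected counts at 18 hours to be about twice those at 6 hours. The raw ratio will be somewhat lower because both include background. We can report this as relative accumulation per section, though it won't give an absolute number of particles per cell.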